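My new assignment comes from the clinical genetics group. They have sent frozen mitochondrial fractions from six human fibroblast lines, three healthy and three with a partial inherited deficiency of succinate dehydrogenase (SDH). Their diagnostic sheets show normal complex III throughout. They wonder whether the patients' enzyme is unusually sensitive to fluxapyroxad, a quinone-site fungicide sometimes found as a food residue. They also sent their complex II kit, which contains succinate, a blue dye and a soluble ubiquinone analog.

I should leave the kit unopened. Its ubiquinone would compete with fluxapyroxad and could mask or distort the difference they care about. With complex III intact, I can let native quinone carry electrons from succinate onward to cytochrome c.

Loading matters too. At equal protein, the patient samples would start with less activity, which could itself shift the IC50. I will therefore match uninhibited SDH rates.

Each cuvette gets phosphate buffer with EDTA, cyanide and rotenone, then 10 mM succinate, then fluxapyroxad over a wide dilution series in equal DMSO. I will start with 45 µM oxidized cytochrome c, read at 550 nm, and deduct whatever survives 20 mm malonate. Fitting v/v0 = 1/(1 + ([I]/IC50)^h), with vehicle rate v0 and slope h, gives my estimate.

Normal complex III can still be inhibited, so each line also gets a titration on 20 mM glycerol-3-phosphate, which feeds the same native pool without SDH. I will credit SDH alone only if that IC50 is far higher. None of this will tell the clinicians what dietary exposure is safe.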